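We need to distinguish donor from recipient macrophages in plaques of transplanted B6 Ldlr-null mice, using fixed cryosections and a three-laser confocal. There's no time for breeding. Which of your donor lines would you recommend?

I don't supply mice, but I'd buy UBC-GFP donors, C57BL/6-Tg(UBC-GFP)30Scha/J, from JAX. They are on B6, express GFP throughout their leukocytes, and can be used without crossing. They have normal Ldlr, which is routinely accepted in this model because the recipient's liver drives the hypercholesterolaemia. Order sex-matched donors, allowing one per five recipients at 5 million marrow cells each, and check blood chimerism at four to six weeks.

Fix before freezing, since soluble GFP leaks out of unfixed sections. Perfuse, fix in 4% PFA for two to four hours at 4 °C, leave in 30% sucrose overnight, and cut at 8 to 10 µm.

Assuming 405, 488 and roughly 640 nm lasers, use DAPI, GFP and CD68 with Alexa Fluor 647. Donor macrophages will be positive for both GFP and CD68. Elastin and plaque lipid autofluoresce in green, so boost the signal with an anti-GFP antibody and set thresholds on plaque from a mouse given unlabelled marrow. If background still dominates and you have a 561 nm line, detect GFP in far red and CD68 in red. Score nucleated cells in short z-stacks to avoid assigning a neighbour's signal.

Be careful about calling every GFP-negative, CD68-positive cell a recipient macrophage, because smooth muscle cells in plaques can also express CD68. Confirm with PU.1 or CD45 alongside GFP on an adjacent section, and stain donor spleen to see how many true donor macrophages you miss.

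If green background is already a problem in your tissue, B6-congenic mT/mG donors give bright membrane tdTomato without Cre, best excited near 561 nm, although touching cells are harder to separate. CD45.1 congenic donors are better if flow is the main readout or you need positive markers for both populations, but CD45.1 and CD45.2 staining is less dependable after PFA, and these mouse antibodies should be directly conjugated.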